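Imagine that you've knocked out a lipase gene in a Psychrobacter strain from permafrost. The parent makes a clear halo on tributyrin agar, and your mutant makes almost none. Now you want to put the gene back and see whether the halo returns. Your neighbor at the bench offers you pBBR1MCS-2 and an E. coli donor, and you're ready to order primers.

First ask whether your cells can copy that plasmid. We call it broad-host-range, but it can fail to replicate in Psychrobacter, and then even perfect mating gets you nothing. Labs report mixed results, and it does complement in at least one strain, so check yours. Unless you have a proven vector, start with a shuttle carrying a native Psychrobacter replicon. Mate it into your mutant empty, with the plain vector alongside. Compare transconjugants per recipient, recover intact plasmid, and check that resistance survives an assay's worth of unselected growth. Then clone your lipase gene.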